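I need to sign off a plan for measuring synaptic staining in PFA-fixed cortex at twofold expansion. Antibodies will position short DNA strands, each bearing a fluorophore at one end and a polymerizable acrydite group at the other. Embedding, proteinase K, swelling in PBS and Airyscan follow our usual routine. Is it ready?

An intensity measurement after a destructive treatment makes me ask what holds the signal. If the treatment severs that link, the readings can sag. HaloTag dyes, held only through protein, run this risk. For those I'd try lightly anchored, unsoftened sections in a high-acrylamide, low-acrylate gel, with three hour-long water washes, testing one first since success varies by lab.

For digestion to free a dye, however, protein has to lie between the dye and the polymer. Here the acrydite joins the gel directly, and the fluorophore hangs from it by DNA, which proteinase K doesn't cut. Once the gel sets, the antibodies are dispensable. I'll approve the plan unchanged.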